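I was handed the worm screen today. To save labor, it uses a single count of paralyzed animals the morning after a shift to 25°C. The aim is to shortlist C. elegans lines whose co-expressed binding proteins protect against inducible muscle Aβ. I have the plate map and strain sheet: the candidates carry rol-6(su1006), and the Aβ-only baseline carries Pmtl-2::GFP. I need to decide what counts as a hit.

My instinct says that rolling should hasten paralysis, making this a conservative screen. In fact, Rollers paralyze later than GFP-marked worms with the same Aβ construct. At a fixed hour, even useless binders could beat this baseline.

So I need an Aβ-only Roller with matching smg-1. I'll pilot its time course, count near its halfway point, and calculate each candidate's fraction still moving minus that reference's fraction in the same run. Only repeatable gains make the shortlist. Since the delay is documented in few strains, I'll include the GFP baseline in the pilot to see our own gap.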